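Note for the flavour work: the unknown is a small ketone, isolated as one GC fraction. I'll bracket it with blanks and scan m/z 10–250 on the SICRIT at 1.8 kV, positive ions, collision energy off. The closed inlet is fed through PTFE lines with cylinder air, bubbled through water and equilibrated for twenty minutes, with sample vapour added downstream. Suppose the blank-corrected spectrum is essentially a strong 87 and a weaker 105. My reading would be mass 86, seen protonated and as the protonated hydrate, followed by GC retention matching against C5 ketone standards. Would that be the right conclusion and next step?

A single GC fraction enters the air stream downstream of the bubbler, so the ketone cannot be stripped into the water. PTFE limits adsorption, while the closed inlet and bracketing blanks make room contaminants or carryover unlikely sources of the two peaks. Protonated water clusters fall at 19, 37, 55, 73, 91 and 109, and explain neither.

In the humid discharge, a ketone should mainly accept a proton, and the resulting ion can retain a water molecule when collision energy is off. Mass 86 therefore predicts 87 and 105. An ammonium adduct of that molecule would appear at 104. An air plasma can also oxidise an analyte, but a lighter ketone converted in this way should leave its own protonated ion, such as 73 for butanone, and no such peak is substantial.

The ion could also lose water on its way to the detector. A hydroxyketone of mass 104 would protonate to 105 and dehydrate to 87, even under gentle conditions. The spectrum cannot exclude this, although abundant water makes clustering the more economical explanation. Retention will separate the two readings, since a hydroxyketone elutes considerably later than a simple pentanone.

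The last step converts a nominal mass into a carbon count, and here the inference goes beyond the evidence. C5H10O has mass 86, but so does C4H6O2. That is the formula of diacetyl, a small, volatile diketone that is very common in flavour work and can give the same pair of ions. The protonated formulas differ by only about 0.036 mass units, so the integers 87 and 105 do not distinguish them. A panel restricted to C5 ketones could thus miss the compound or encourage a false match, particularly on a polar column, where diacetyl and 2-pentanone can elute close together.

Take 86 as the working mass and proceed to retention matching, but run diacetyl alongside 2-pentanone, 3-pentanone and 3-methyl-2-butanone under conditions that resolve them. A unique match supports that identity, whereas no match would make hydroxyketones of mass 104 the next candidates.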